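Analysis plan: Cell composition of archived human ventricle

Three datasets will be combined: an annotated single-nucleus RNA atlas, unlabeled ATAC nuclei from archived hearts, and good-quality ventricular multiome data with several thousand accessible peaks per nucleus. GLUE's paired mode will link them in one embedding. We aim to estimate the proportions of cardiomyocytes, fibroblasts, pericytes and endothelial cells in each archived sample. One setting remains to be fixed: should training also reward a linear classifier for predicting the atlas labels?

The primary analysis will omit that term. An RNA-label classifier loss makes GLUE's ATAC labels less accurate even when paired cells anchor the embedding, and labeling errors would feed into our proportions. We will train paired GLUE unsupervised, fit a k-nearest-neighbor classifier (k = 30) to the embedded atlas nuclei, and apply it to the archived nuclei.

It remains unsettled whether a carefully tuned weight behaves differently, so we allow one route to changing this choice. We will reserve some multiome donors, annotate their nuclei from RNA, and conceal both their pairing and their labels from the model. Weights of 0, 0.03, 0.3 and 1 will each be run with five seeds and an identical neighbor readout. The score will be balanced accuracy, or average per-type recall, on the reserved ATAC profiles.

A nonzero weight must outperform zero by more than the variation among seeds, then pass inspection for overconfident calls on types absent from the atlas. Failing that, all reported proportions will come from the unsupervised model.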